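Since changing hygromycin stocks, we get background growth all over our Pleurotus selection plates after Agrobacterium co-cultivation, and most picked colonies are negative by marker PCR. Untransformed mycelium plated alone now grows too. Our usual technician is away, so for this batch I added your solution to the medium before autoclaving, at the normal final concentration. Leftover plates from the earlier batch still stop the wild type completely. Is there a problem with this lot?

The lot is probably fine, and autoclaving is the likeliest cause. Hygromycin B should go in after sterilisation because autoclaving can destroy much of its activity, which would explain both the wild-type growth and the PCR-negative colonies.

Remake the medium, cool it to 50 to 55 °C, then add the hygromycin and your cefotaxime or timentin. Mix well and store the plates dark at 4 °C. Check the concentration on the new bottle too, since a different stock strength could have caused underdosing, and keep the usual recipe, as high salt or low pH weakens selection.

To test the lot, pour plates this way at zero, half, one and two times your normal concentration, plus one with the old stock if any remains. Inoculate these and a leftover good plate with small wild-type plugs, include a known transformant if available, and read after five to seven days. If the normal dose stops the wild type, carry on. If it fails while the old stock or plate works, send us the lot number, storage history and results, and use another lot meanwhile.

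Your PCR-positive colonies are worth saving, so transfer their hyphal tips through two rounds of proper selection and retest. Repeat the co-cultivation if you need more, as sorting through the overgrown plates will rarely repay the effort.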